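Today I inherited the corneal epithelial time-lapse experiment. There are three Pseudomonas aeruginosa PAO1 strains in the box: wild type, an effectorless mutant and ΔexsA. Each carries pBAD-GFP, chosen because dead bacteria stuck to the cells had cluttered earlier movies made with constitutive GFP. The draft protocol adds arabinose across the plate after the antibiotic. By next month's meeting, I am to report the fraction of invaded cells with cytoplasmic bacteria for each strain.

Arabinose across the plate means inducing pBAD-GFP in two strains with a working type III secretion system (T3SS). That combination can cut secretion and leave fewer bacteria spreading through the cytoplasm. ΔexsA sits in vacuoles whatever I add, so the draft would tend to pull wild type toward my negative control.

I will swap the plasmid for a T3SS-promoter GFP reporter in wild type and in the effectorless mutant, which still has the apparatus. Neither will see arabinose. ΔexsA cannot activate that promoter and keeps pBAD-GFP. My order of work is as follows.

1. I film wild type with each label and compare the share of invaded cells with spread. The effect is known from just one background and construct, with no settled mechanism or correction factor, so I need my own estimate.
2. I grow four wild-type cultures, with or without pBAD-GFP and with or without arabinose. After triggering secretion with 2 mM EGTA, I precipitate the supernatants and compare them on a gel, loading by culture density. The draft is acceptable only if both secretion and spread are preserved. Matching brightness, colony counts or host death would not clear it.
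3. I infect the main plate at a multiplicity of 10, then change at 3 hours to medium containing propidium iodide and 200 µg/mL amikacin.
4. At 3.5 to 3.75 hours, I add one volume of 10% L-arabinose to nine volumes of medium in the ΔexsA wells, for a final 1%.
5. I collect frames every hour from hour 4 through hour 20. Only invaded, propidium iodide-negative cells are scored for location, and intensities are never compared between promoters.

My slide will say "T3SS-expressing bacteria" for the reporter strains, because T3SS-off bacteria in vacuoles go unseen. To show the full distribution, I will add inside/outside antibody staining of fixed sister wells.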